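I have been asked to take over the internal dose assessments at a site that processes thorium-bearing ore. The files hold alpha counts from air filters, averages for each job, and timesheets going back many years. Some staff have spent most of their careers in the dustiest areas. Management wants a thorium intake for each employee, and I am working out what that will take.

Nothing in these files measures what entered a person. Job averages can understate that severalfold, so my priority is urine or lung measurements on the most exposed staff.

Everyone still needs a sound air estimate. I'll measure the activity median aerodynamic diameter and use a sampler validated for it, since seven-hole heads can miss half or more at 10 µm and above. I'll weigh filters and correct for the percentage of alpha counts absorbed, 30.3L − 4.90L² + 0.283L³, with loading L in mg/cm². I'll take arithmetic means, review groups whose geometric standard deviation reaches 2.5, and resample highly exposed individuals. Then I'll multiply concentration by hours and by 1.2 m³/h for light work or 1.7 for heavy, dividing by six for thorium-232 at equilibrium.

Who gets bioassay? I want those with long service, suspected abnormal intakes, or doses nearing 5–6 mSv a year, provided their predicted signal clears detection limits and dietary background in unexposed controls. ICP-MS of 24-hour urine reaches 0.002–0.01 mBq/day, while lung counting and exhaled thoron need about 10–30 Bq in the lungs.

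I'll run current ICRP models for 1 Bq/day over each person's service, assuming Type S absorption, nose breathing and our particle size. The background-corrected measurement divided by that prediction gives Bq/day, which I'll compare with air estimates for matching years. One urine sample is uncertain by a factor of about 1.6, so I need repeats.

I must also vary my assumptions. Particle size and mouth breathing move intake two- to threefold but bioassay dose only about 20%. Threefold slower dissolution more than doubles urine-based dose and barely affects lung-based intake, so I want both measurements.

If a gap persists, I'll examine sampling, grouping and respirator use, then reassess that person. Uncredited respirators cannot explain higher bioassay results. I won't borrow a multiplier, because the evidence comes from one industry and depends on models.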